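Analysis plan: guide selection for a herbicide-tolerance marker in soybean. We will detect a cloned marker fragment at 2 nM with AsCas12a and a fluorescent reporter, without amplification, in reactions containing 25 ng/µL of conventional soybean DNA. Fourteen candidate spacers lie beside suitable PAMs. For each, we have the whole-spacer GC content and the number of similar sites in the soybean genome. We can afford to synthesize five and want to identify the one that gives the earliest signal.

Candidates will be ranked primarily by seed composition. Cas12a loses time at decoys, which are background sites with both a PAM and a matching seed. The loss depends on the time spent at each decoy as well as their number, so guides with equal counts can suffer severalfold different slowdowns. In an AT-rich genome, minimizing the count also favors GC-rich seeds, which may be more inhibited.

1. We will take the eight spacer bases next to the PAM, read on the guide strand, and calculate their purine (A plus G), GC and uracil fractions. Whole-spacer GC content hides these features.
2. We will favor seeds with roughly five or more purines and, among those, low GC content. The low GC should come mainly from adenine. Pyrimidine-rich seeds will go last, especially uracil-rich ones, which tend to be slowed most.
3. We will use genomic decoy counts as an additional consideration, particularly where a seed and PAM occur in an abundant repeat, and order the top five guides.
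4. Each guide will be run in triplicate with and without soybean DNA at 25 ng/µL. Both conditions will have matching no-target controls.
5. After subtracting those controls, we will find the time at which each curve reaches half of its plateau fluorescence.
6. We will report robustness as r = (half-time with background) / (half-time without background). A value near 1 means that the background has little effect.
7. We will select the guide with the shortest half-time in soybean DNA. The fastest guide in buffer can be overtaken, and a guide with a small r can still be slow.

The composition rules rest on limited evidence from synthetic random DNA, have exceptions, and are untested in compositionally biased genomes. We will therefore use them to rank candidates without predicting rates, and let the measurements decide.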